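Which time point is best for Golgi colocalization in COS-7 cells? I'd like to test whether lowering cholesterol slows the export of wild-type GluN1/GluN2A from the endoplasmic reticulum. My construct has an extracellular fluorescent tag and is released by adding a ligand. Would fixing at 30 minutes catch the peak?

With GluN2A as the partner, there may be no peak. In HEK293 cells, this receptor surfaces in roughly an hour without measurably concentrating in the Golgi, so colocalization overlooks its export. Not every lab sees that, and COS-7 needs its own check. Measure Golgi enrichment and unpermeabilized anti-tag staining at 0, 15, 30 and 60 minutes under normal cholesterol, including GluN1/GluN3A as a positive control for enrichment. Keep colocalization only if your GluN2A receptor's Golgi signal climbs, and plan on testing cholesterol's effect by surface staining at one hour.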